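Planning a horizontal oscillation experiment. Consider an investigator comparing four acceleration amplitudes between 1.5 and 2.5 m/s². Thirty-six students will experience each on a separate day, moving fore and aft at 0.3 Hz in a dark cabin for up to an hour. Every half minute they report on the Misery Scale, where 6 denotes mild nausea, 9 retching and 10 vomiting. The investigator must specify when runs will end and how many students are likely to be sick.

Most people would stop at 6 and call vomiting rare, trusting scores 7 and 8 to provide warning. However, the scale ranks symptoms without fixing their duration. A student can hold steady for minutes, reach 6, and vomit before the next prompt.

The investigator therefore has two choices. If vomiting is unacceptable, runs should end at the first score of 5 or higher, or at 4 when avoidance outweighs data collection. Neither cutoff is proven to prevent it. Otherwise, vomiting belongs in the plan as an expected event, with cases estimated as participants multiplied by risk. Over repeated sessions, allow for roughly a quarter to retch or vomit, here about nine students. For single sessions, use 6–25%, basing consent and cleaning on the upper figure.

Under either choice, students should report changes immediately, and a reassuring trend should never lengthen a run. These rates are uncertain and may not transfer to other motions or populations. Check them in a pilot that records beyond the stop, remembering that no cases among n people still permits a risk around 3/n.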